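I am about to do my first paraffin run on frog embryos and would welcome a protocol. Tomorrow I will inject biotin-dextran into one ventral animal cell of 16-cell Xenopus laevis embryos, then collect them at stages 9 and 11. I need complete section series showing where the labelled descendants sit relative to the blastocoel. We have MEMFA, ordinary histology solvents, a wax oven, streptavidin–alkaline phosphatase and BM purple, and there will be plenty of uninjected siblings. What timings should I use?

Clear the embryos in xylene overnight, for 12–16 hours, and follow that with just one hour in wax at 65°C. A standard schedule would give something this small about 30 minutes to avoid brittleness. Your stages are full of yolk, however, and the long soak is reported to make them section better. Yolk may release alcohol slowly, so that a short soak leaves enough behind to exclude wax, although this explanation has not been tested.

1. Fix in MEMFA for at least an hour.
2. Hold in 70% ethanol for 24 hours.
3. Late the next day, give one hour of absolute ethanol and one hour of absolute isopropanol.
4. Move into pure xylene that evening and leave for 12–16 hours. Room temperature is a sensible default.
5. In the morning, infiltrate with paraffin for one hour at 65°C, embed, and cut at 8–10 μm.
6. Take the slides through xylene, absolute ethanol and 70% ethanol, two minutes in each, and wash in Tris-buffered saline, pH 7.5.
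7. Apply streptavidin–alkaline phosphatase at 1:5,000 overnight at room temperature.
8. Wash, equilibrate in phosphatase reaction buffer at pH 9.5, and develop in 10% BM purple overnight, in darkness at 4°C.

Your tracer will still be detectable after this processing, but any label you add later needs its own check.

Cut some uninjected siblings before risking the injected embryos. You want an unbroken blastocoel roof and vegetal yolk that stays put. If the middle is soft or drops out, look for incomplete dehydration, clearing or infiltration before you consider less xylene.

This advice rests on one laboratory's experience, with no figure for the gain, and the range is not a proven optimum. To tune it, divide one batch, alter only the time in xylene, and score the proportion of intact sections from each embryo.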